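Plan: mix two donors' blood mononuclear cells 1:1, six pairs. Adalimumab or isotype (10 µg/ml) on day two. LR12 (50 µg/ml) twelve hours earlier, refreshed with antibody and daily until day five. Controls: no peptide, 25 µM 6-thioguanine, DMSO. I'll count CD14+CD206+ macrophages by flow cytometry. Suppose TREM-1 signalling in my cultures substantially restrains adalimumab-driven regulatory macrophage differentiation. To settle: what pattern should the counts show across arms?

CD14+CD206+ counts should be low with isotype, higher with adalimumab, and clearly higher again with adalimumab plus LR12. LR12 with isotype should stay near baseline or rise only slightly. Thioguanine should enhance the adalimumab response as the positive comparator, while DMSO should match the corresponding no-peptide arm.

The mixed-donor reaction activates the cells, and adalimumab promotes regulatory macrophages through TNF binding and Fc receptor engagement. LR12 is a decoy that limits TREM-1 activation, so if TREM-1 restrains this differentiation, blocking it should release the brake mainly where adalimumab supplies the drive. A short peptide can degrade in culture, but pretreatment and daily replenishment at this high dose cover the differentiation period, and partial loss would reduce the increase without reversing it. Nothing here predicts whether LR12 or thioguanine gives the larger boost.

Pairs will differ in alloreactivity, so I'll compare arms within each of the six. The signature to look for is a larger adalimumab-minus-isotype difference with LR12 than without it.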